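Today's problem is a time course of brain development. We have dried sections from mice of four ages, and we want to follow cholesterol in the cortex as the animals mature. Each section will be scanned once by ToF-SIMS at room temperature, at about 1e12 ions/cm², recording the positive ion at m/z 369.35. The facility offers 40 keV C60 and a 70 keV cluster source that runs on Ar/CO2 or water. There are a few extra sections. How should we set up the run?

Start with water clusters, and use those extra sections to confirm the choice.

Many of you will have picked Ar/CO2 because it breaks fewer molecules than C60. But to be counted, a molecule must also leave the surface and carry a charge. A 70 keV Ar/CO2 cluster of 6,000 constituents has about 0.3 eV/u, close to the 0.2 below which yields fall away, and it lacks water's help with ionisation. Your cortex could come out almost empty. C60 at 40 keV has about 56 eV/u, and you should expect more m/z 369 from it despite the fragmentation. Greater sputtering may be why, though that is unproven.

Why not simply take C60, then? It can give the strongest tissue signal in one laboratory and nearly miss grey matter in another. Whether beam energy explains that is untested. Water shows both grey and white matter clearly.

First, fix your ion, because rankings change with polarity. For the negative ion at m/z 385.35, or for intact lipids alongside, use water.

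Second, set the cluster size. Divide beam energy by the product of target energy per mass and mean constituent mass. For water in positive mode, that is 70,000/(0.20 × 18), or roughly 20,000 molecules. In negative mode, aim for 0.35 eV/u.

Third, image fresh spare tissue with water and C60 at matched dose. Calculate yield as counts/(dose × area), averaging about five areas in cortex and five in corpus callosum. The evidence for these rankings is limited, so let your own yields decide.

Finally, check that cholesterol appears everywhere. If C60 leaves the cortex blank, recheck with water before blaming the animal's age. Compare the callosum-to-cortex ratio with independently measured concentrations, and favour water for relative abundance, since it seems less prone to matrix effects. Do not carry this ranking into depth profiling, where damage accumulates.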